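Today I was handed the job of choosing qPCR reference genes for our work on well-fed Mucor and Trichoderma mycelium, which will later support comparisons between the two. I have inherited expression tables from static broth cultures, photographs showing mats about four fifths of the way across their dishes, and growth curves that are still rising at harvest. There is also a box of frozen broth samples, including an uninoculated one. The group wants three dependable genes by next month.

Normally I would accept the rising curves as proof of good nutrition and pick the steadiest genes, but mycelium can keep adding mass with no free amino acids left outside it. I could end up validating references in starved tissue and using them in fed tissue.

Squaring the diameter ratio gives 64% coverage. That worries me, since shallow oomycete cultures can use half their amino acids by around 20%. My fungi will need their own calibration. Even if both were equally depleted, I could not assume they responded alike.

So the freezer box comes first. I will filter the samples, precipitate protein, and run ninhydrin against glycine standards, remembering that it also detects ammonium. Dividing each concentration by the uninoculated one gives the fraction left. I want about half or more, and similar values across species.

If the cultures fail, I will sample new ones between 10% and 80% coverage, choose an earlier harvest, and assay every dish. Half remaining is not proven harmless, so I will also check my candidate genes in younger mats.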